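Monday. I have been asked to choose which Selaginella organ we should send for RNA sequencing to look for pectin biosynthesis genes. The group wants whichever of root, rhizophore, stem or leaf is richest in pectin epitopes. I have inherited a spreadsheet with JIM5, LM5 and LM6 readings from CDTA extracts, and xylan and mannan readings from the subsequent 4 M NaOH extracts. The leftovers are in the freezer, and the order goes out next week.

I can't rank organs from this sheet. Spikemoss releases its pectin epitopes mainly in NaOH, and nobody probed that extract for them. I could end up choosing the organ whose small CDTA-soluble pool happens to be largest.

So I'll thaw the NaOH extracts and run JIM5, LM5 and LM6, with CDTA alongside. Is JIM5 wasted once alkali has stripped the esters? No, it can still detect homogalacturonan after 4 M NaOH. That varies between labs, though, so I'll add LM19 to catch unesterified homogalacturonan it might miss.

I need unsaturated spots representing equal starting wall mass. For each antibody, I'll compare organs on the summed signal and calculate NaOH / (CDTA + NaOH) to see how much the old layout overlooked. The pattern is best established in just one species, so this also checks ours.

If an organ still looks poor, I want sugar analysis of its starting wall, both extracts and residue before excluding it, since pectin may remain unextracted. Then I'll recommend an organ, describing the ranking as semi-quantitative.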